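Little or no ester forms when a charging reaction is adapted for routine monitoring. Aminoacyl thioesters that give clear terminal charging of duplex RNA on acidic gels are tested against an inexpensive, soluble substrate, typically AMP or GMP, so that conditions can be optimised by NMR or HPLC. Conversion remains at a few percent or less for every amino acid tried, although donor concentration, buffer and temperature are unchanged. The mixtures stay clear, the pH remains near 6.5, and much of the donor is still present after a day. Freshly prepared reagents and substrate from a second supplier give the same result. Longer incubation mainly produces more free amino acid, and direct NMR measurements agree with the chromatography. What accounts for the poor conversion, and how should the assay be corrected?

The likeliest cause is the model substrate. AMP and GMP carry a phosphate monoester that is substantially dianionic at pH 6.5, whereas the terminal residue of RNA is attached through a singly charged phosphodiester. The extra charge near the ribose probably disfavours the diol deprotonation needed for acylation. Ester then forms too slowly to accumulate against hydrolysis, so waiting mainly yields amino acid.

Replace the nucleotide with a plain nucleoside. Although it looks less like RNA, it reacts comparably to a phosphodiester, and its 5′-hydroxyl barely competes, so no protection is needed. Uridine is the inexpensive, soluble first choice. Adenosine is usable at around 10 to 20 mM, while guanosine is too poorly soluble to be convenient above about 2 mM. For a closer structural match to RNA, use a nucleoside 5′-methyl phosphate or a dinucleotide without a terminal phosphate.

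This suppression may not hold in every system, so confirm it by comparing adenosine, AMP and one such diester at 10 mM, keeping the donor at its usual concentration and in at least tenfold excess. Lower the substrate concentration if necessary, since an excess that was enormous over micromolar RNA can vanish at NMR concentrations. Measure at about 2, 6 and 24 hours, summing the interconverting 2′ and 3′ esters with any bis-ester and counting any 5′ ester separately. Quench HPLC samples to about pH 3 and keep them cold. Recovery with both the nucleoside and the diester identifies the monoester as the problem.

If all three remain poor, the duplex itself is probably contributing, through donor association or a more favourable environment at the terminus. In that case, use a short duplex with the original end and overhang, and monitor it by acidic HPLC or LC-MS. Magnesium may partly improve AMP conversion, but optimising that would select for conditions that overcome a problem the RNA does not have. Whichever model you adopt, check the best few conditions against the original duplex on an acidic gel.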